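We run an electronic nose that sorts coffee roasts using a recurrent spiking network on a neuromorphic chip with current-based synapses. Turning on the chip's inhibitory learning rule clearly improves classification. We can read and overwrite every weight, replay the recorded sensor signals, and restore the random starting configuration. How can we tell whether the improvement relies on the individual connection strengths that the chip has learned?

Calculate mean inhibitory charge per spike divided by mean excitatory charge, before and after learning. Load fresh weights from your starting distribution and multiply the inhibitory ones by the after-to-before ratio. With learning disabled, replay the signals, check that activity resembles the trained chip's, and refit the classifier. Equal accuracy on unseen samples means that overall balance is enough for these roasts. Scrambling the learned weights could mislead you, because starving busy neurons of inhibition causes its own failures. Support comes from limited simulation, so check subtler roast differences on your hardware too.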